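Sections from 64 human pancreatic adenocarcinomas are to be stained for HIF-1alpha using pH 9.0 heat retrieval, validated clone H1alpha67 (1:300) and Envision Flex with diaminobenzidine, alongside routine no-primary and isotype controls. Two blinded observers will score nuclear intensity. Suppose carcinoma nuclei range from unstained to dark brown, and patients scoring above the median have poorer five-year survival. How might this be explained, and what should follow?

My first question is whether the brown nuclei really contain HIF-1alpha. Antibody or detection reagent could stick to fixed tissue, but to explain this result it would have to mark carcinoma nuclei strongly in some patients, spare them in others, and also track survival. Envision Flex is a polymer system, so endogenous biotin exposed by alkaline retrieval is irrelevant. The no-primary and isotype controls would reveal residual peroxidase or general stickiness. They cannot exclude clone-specific cross-reactivity, but with a validated clone staining the expected compartment, I think that unlikely, provided those controls are clean.

I also wonder about handling, because HIF-1alpha turns over quickly, and surgical ischaemia, slow fixation or section ageing can alter staining. That probably adds some scatter. To create the survival difference, though, handling would have to vary substantially with prognosis, and nothing here suggests that it does. A look at fixation records and specimen dates should be enough.

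Biologically, the finding fits well. Pancreatic adenocarcinoma is densely fibrotic and poorly perfused, and low oxygen slows the hydroxylation and VHL-mediated destruction of HIF-1alpha. The accumulated protein promotes glycolysis, survival and invasion, while hypoxia itself contributes to treatment resistance. Oncogenic signalling can also raise HIF-1alpha, so I would not treat the score as a direct oxygen measurement.

I would read this as a real association between nuclear HIF-1alpha and poorer survival, most likely marking hypoxic, aggressive tumours, without showing that the protein causes the outcome. Next I would model survival time against the full range of scores, adjusting for a few key factors such as stage, grade and margin status, since 64 patients will not support many. I would stain adjacent sections for CA9 or GLUT1 to look for pathway activity, then test a fixed scoring threshold in an independent cohort. Establishing causation would require HIF1A knockout or inhibition in tumour models.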